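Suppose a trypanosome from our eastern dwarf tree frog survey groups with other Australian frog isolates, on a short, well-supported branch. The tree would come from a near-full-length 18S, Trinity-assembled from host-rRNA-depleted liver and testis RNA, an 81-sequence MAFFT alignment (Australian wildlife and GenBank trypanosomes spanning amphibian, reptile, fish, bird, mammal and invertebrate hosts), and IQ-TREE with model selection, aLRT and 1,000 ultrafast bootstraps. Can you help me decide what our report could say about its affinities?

A tree can only place a sequence among the references supplied, so the first consideration is whether the grouping reflects a lack of alternatives. That would be a serious concern if the Australian frog isolates were the only aquatic-host trypanosomes available, or if the query sat on a long branch with no close match. Here, 81 sequences span the main host groups, including amphibians, fish and reptiles, and the branch is short and well supported. A short distance across nearly the whole 18S reflects real similarity. Further references might supply a closer sister, but are unlikely to move the sequence out of this group.

Assembly is the other consideration, because frogs can carry mixed infections and Trinity can merge similar rRNAs. A chimera of distant lineages would tend to lengthen the branch or weaken support, while one between close relatives would leave the broad placement intact. Host rRNA depletion could reduce parasite coverage, but would not create resemblance to frog isolates.

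The remaining limit is resolution. The 18S gene is conserved enough that distinct species can differ very little, which restricts naming without undermining clade membership.

The report can therefore state the affinity directly: “Phylogenetic analysis of near-full-length 18S rRNA placed the Trypanosoma sequence from the eastern dwarf tree frog in a well-supported group with trypanosomes from other Australian frogs, indicating a close relationship.” It should give the aLRT and ultrafast bootstrap values, the nearest accessions and their percentage identities. The organism is best listed as Trypanosoma sp., since deciding whether it is a known or new species would need further evidence, such as gGAPDH sequence and morphology.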